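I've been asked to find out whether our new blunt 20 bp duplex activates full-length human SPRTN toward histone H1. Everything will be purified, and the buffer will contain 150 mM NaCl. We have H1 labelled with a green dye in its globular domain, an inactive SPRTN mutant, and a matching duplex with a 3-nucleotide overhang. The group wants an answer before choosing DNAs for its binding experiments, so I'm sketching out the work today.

Ordinarily I'd watch the green H1 band disappear, but that band might persist despite cleavage. Blunt duplexes this short make SPRTN trim around 2 kDa from H1's labelled C-terminus, and an internal dye stays with the big piece. Whether that really hides the cut is still an open question, so I'll test both labels.

I'll put Cy5 on an introduced C-terminal cysteine, then clear free dye by size exclusion and buffer exchange. Both duplexes need purifying after annealing. Each reaction gets 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP, sampled over two hours at 30°C. No-DNA and mutant reactions set the background.

Tris-Tricine is my first choice of gel. I must keep the front on and scan right to the bottom before staining, since a tiny peptide rising above background is already a yes.

If green shows the blunt duplex working, it can stay. If only Cy5 does, I'll switch. If the overhang fails too, I'll troubleshoot enzyme and gel. I'll report "inactive toward H1 here" only if the overhang works and neither label shows cleavage with the blunt duplex.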